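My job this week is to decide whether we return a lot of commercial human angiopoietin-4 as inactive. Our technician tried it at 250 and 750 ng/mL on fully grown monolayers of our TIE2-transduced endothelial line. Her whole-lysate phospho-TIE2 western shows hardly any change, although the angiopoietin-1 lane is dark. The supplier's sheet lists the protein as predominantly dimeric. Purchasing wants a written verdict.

What would a working but feeble lot look like on this western? Probably just like this one. A mostly dimeric ligand might engage only the receptor at junctions. Even a fivefold gain in a twentieth of the starting signal would lift the whole band by only 20%. I therefore need to measure at the junctions themselves.

I'll grow coverslips to confluence and give them an hour with each dose, vehicle, angiopoietin-1 or angiopoietin-2. Then I'll fix them, label total TIE2 and phospho-Tyr992, and collect matched, unsaturated images. Without looking at phosphorylation, I'll mark a few hundred borders per treatment between randomly picked cells. Each border gets a phospho-to-total ratio after background removal, so receptor crowding cannot pass for activation.

Three separate experiments will be my replicates. A consistent increase over vehicle earns the verdict "weakly active at junctions." Only negative images with sound controls justify "inactive in our assay."

This readout rests on few ligands in overexpressing umbilical vein cells and has no accepted cutoff. I'll judge sensitivity from our vehicle scatter and check that soluble TIE2 blocks any increase.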